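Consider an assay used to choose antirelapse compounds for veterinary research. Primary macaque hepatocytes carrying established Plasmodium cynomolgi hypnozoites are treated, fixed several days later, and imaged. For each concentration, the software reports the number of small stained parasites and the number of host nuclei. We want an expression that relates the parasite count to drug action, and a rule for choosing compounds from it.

Let V be the vehicle count, d the fraction of parasites damaged, and r the fraction of those removed before fixation. Uncleared parasites still stain, so, ignoring cell detachment, the count is N = V(1 − dr). With a positive control near zero, fractional inhibition equals dr.

The usual reading assumes that r is constant. If removal needs healthy hepatocytes, however, r falls at toxic doses while d stays high. Inhibition then rises and falls in a bell. A high count in a toxic well fits either small d or small r, and only a dose that spares the host can separate them.

It follows that any compound causing roughly 20% or greater nuclei loss needs retesting, whatever N is. Start with tenfold and hundredfold dilutions, then run a full series. Omit points showing both toxicity and rebound from the sigmoid fit, but plot them. Require reproducible inhibition without nuclei loss, since detachment can also lower N.

This model is an unproven explanation of P. vivax observations on one platform. Check in P. cynomolgi that any rebound coincides with host damage.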